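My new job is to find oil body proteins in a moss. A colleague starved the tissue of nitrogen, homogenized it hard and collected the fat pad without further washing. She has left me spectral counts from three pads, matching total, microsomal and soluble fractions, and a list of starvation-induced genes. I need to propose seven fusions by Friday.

With pads this crude, a real coat protein might show no enrichment anywhere. I therefore won't calibrate on a known coat protein's ratio or reject the pads over it. I need that marker abundant and the stained droplets intact.

I'll calculate each reproducible protein's share of the summed count-per-length values, average the pads, and pick from the top after removing obvious contaminants. Abundance is enough, even without enrichment, induction or a hydrophobic anchor. I'm borrowing from thin evidence in algae, so I'll check every fusion against a neutral lipid stain.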